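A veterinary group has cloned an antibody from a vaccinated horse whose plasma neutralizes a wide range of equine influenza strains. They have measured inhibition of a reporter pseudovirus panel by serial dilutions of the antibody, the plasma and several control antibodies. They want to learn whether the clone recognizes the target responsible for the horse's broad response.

Suppose only T percent of particles are susceptible. At concentration c, with midpoint m and slope h, inhibition is y = T/[1 + (m/c)^h]. If T is below 50, no IC50 exists, even for an antibody sharing the plasma's target.

Setting y = 20 gives (m/c)^h = (T − 20)/20, so IC20 = m × [20/(T − 20)]^(1/h), provided T exceeds 20.

When several plateaus are low, therefore, score all strains this way within tested doses. The threshold is unproven in horses, so require irrelevant antibodies to remain negative and weak ones narrow. Shared positives and a strong negative rank correlation with plasma ID50 then support a common target.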